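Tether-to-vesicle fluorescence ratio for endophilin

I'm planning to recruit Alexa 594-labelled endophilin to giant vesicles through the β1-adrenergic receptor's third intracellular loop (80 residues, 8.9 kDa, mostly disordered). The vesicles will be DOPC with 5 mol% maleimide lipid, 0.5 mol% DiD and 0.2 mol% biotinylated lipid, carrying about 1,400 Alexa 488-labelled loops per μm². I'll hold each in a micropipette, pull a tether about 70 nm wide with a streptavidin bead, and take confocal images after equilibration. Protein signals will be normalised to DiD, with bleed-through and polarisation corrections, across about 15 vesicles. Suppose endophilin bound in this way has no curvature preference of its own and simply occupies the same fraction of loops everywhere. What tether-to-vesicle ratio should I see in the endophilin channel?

Let's ride along with one loop. It is anchored to a fluid lipid, diffusing over the vesicle, when a tether appears. Within roughly a minute or a few, it can explore a tether several micrometres long. Since endophilin occupies the same fraction of loops everywhere, its ratio must equal theirs, so we need to ask whether our loop has a reason to stay there.

Could it be escaping its neighbours? At 1,400 per μm², each loop has about 700 nm², with neighbours some 27 nm away. An 80-residue disordered chain has a radius of gyration of roughly 2.5 to 3 nm, covering about 20 to 30 nm². That is only 3 to 4% coverage, and bound endophilin adds perhaps several percent more. Our loop mostly wanders alone. Substantial crowding pressure would need the chains to approach overlap, at more than ten times this density.

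Does a lone chain prefer the tube anyway? It gains a little conformational freedom where the surface curves away, but that scales with its size over the tube radius, about 3 nm over 35 nm. We get roughly a tenth of kT, or about 10% enrichment, whereas doubling would take about 0.7 kT.

So we should see a DiD-normalised ratio close to 1, perhaps around 1.1. The Alexa 488 channel gives us that baseline directly, and the endophilin ratio divided by the loop ratio should be 1. Severalfold endophilin enrichment would point to a curvature preference that loop crowding cannot explain.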